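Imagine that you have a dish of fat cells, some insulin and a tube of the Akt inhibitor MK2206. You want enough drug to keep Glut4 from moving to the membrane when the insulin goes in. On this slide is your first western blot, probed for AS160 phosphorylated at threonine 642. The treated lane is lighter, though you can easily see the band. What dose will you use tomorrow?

Most of you would keep adding drug until that band vanished. You would probably overdose, because Glut4 can stop responding while much of this phosphorylation is still there.

So watch the transporter. Measure surface Glut4 with and without insulin across a dilution series, and pick the first dose that removes, say, at least ninety percent of insulin's effect. Next, put in Akt2-W80A, which resists the drug. If translocation returns at that same dose, you know the block came through Akt. Not every lab sees the same pattern, so try both measurements side by side yourself.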